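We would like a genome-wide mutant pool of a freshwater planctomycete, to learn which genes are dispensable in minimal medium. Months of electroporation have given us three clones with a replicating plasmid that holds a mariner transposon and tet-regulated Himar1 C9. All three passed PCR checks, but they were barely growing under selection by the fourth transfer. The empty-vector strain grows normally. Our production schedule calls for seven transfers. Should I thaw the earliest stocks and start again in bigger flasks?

I would rebuild the plasmid, because those stocks will probably decline again. An uninduced promoter still makes some transposase, which can cut up the donor or cause lethal insertions. With fractional loss p per generation, relative yield after g generations is (1 − p)^g. A hypothetical 20% loss leaves about 1% after twenty generations.

1. **Step down to Himar1 E137K.** This matters most. Keep wild-type glutamine at 131, removing one of C9's two substitutions. In E. coli, that means about 20 times wild-type activity instead of about 50. A larger induced culture can cover the difference. Hold the weaker Q131R-only and wild-type enzymes in reserve, and settle on the most active version that survives your schedule.

2. **Restrict translation too.** Put a theophylline riboswitch behind the tet promoter. Low background is worth more to you than peak expression.

3. **Demonstrate stability.** A positive PCR says nothing about persistence. Run at least seven selective transfers alongside empty vector and plasmids carrying only the transposon or only the transposase. If those flourish and your strain dwindles, cut activity or translation further.

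4. **Compare induction conditions.** Use neither inducer, each alone, and both. Theophylline does not always raise enzyme levels.

5. **Expand, induce and sequence.** Include an uninduced sample, and score distinct junctions between transposon and chromosome. Without enrichment, nearly all transposon reads may come from retained plasmid. A site that keeps appearing could be a hotspot or a pre-existing clone, so look for it in independent transformants.

6. **Combine independent inductions.** Continue until the site count levels off with adequate sequencing depth. A few dozen sites show activity, but do not establish saturation.

E137K under dual control is stable and active in Chlamydia, but nobody knows why hosts differ, and early transposition has not been directly shown to cause the decline. Let step 3 decide for your planctomycete.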